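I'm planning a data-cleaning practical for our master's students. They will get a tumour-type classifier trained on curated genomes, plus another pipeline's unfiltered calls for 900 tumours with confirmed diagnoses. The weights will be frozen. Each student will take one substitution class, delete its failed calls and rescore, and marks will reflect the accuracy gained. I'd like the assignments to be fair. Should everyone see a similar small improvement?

One might fear that students will get different results through luck in training, but frozen weights rule that out.

Your marking scheme assumes that dividing errors into categories also divides their damage evenly. Automated processes, though, tend to make favourite mistakes. A mistake repeated in the same setting across samples probably distorts them all alike, while miscellaneous slips leave the underlying pattern readable.

In your exercise, the favourite mistake would be a false substitution that the caller makes in a particular sequence context. Deleting it could probably mend both the mutation spectrum and the regional mutation density, since every false call also has a position. One student might get a spectacular gain while the rest get very little, and you would be grading the luck of the allocation.

So prepare for a lopsided result. One artefact, such as a false substitution in guanine repeats, can account for about four-fifths of the gap to filtered accuracy, even with every other failed call left in place. The evidence comes from a narrow setting, so rehearse on your own files. Establish the unfiltered and filtered scores, averaging repeated runs if the model subsamples mutations. Rank the 96 classes by their excess in failed calls over passing and training calls, matched by tumour type, and test the leaders individually. If one dominates and does so in held-out tumours too, set the whole class the task of finding it.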